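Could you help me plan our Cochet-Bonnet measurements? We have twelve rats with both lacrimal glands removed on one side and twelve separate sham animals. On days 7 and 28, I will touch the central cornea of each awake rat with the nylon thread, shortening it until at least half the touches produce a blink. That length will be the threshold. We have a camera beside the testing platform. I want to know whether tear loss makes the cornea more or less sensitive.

Base the threshold on blinks that begin while the thread is pressing, and count blinks after withdrawal separately. A week after excision, an eye can respond poorly to pressure yet blink often on release. Accepting either blink could stop your series at a long, soft thread, making a less responsive eye appear hypersensitive.

1. Settle the timing on blinded pilot videos. A one-second hold and a half-second release window are untested starting points. Keep the window short enough that spontaneous blinks rarely enter it.
2. Apply ten presses per length, with a consistent bend and hold, filming the tip and lids. Test every eye at one shared length where shams respond about half the time.
3. Mark the frames where the tip touches and leaves the cornea. A fixed interval after contact can catch release blinks whenever a press runs short.
4. Count closure beginning between those frames as a pressure blink, even if it dislodges the thread. Count a new closure within the release window as a release blink.
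5. Label each press as pressure only, release only, both, or neither.
6. For N valid presses at each length, calculate the pressure score as 100 × (pressure only + both) / N and the release-only score as 100 × release only / N. Add them for the combined score.
7. Take the longest thread giving a pressure score of at least 50% as the threshold. Report all three scores at the shared length on both days.
8. Compare responses with equally long unstimulated windows, because dry eyes blink more spontaneously.

If pressure scores fall below sham while combined scores exceed it, report reduced pressure responses with increased release blinking, and examine epithelial nerve density if possible. Evidence for this reversal is limited, so check your own footage for it with this instrument. The cause of release blinks is unknown, so avoid calling them pain or artifact.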